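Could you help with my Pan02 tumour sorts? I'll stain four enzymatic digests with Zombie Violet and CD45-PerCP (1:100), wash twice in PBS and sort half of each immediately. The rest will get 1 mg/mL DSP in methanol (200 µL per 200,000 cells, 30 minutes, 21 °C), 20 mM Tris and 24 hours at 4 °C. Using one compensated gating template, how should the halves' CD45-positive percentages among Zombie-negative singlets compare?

The deciding step is the solvent. As written, the stained cells spend 30 minutes in essentially neat methanol at room temperature. PerCP is a protein-pigment complex whose fluorescence depends on its folded structure, and methanol denatures it and can extract its pigments. DSP may keep the antibody attached, but it won't preserve that fluorescence, and Tris won't restore it. Zombie Violet is a small, covalently bound dye that was washed out before fixation, so the original live/dead distinction should largely survive.

Leukocytes in the fixed halves will therefore still be present, but most will slide into the CD45-negative gate. Compensation cannot recover the lost signal. Switch to a methanol-tolerant conjugate such as CD45-Alexa Fluor 647, confirm it on one split digest, and set scatter and fluorescence gates with fixed controls.

With the present panel, expect a much lower CD45-positive percentage in all four fixed halves, possibly near zero, and leukocyte contamination of anything you sort from them as CD45-negative.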